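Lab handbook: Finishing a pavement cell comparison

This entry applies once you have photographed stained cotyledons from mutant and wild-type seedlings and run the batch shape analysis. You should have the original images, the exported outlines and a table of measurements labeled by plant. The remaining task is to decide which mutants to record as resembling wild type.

1. Outline cells yourself before accepting a match, taking every intact, sharp cell along each field's diagonal, blind to genotype. Software can lose large, deeply lobed cells, concealing increased lobing even when decreases show clearly.
2. Compare detected and undetected cells within this sample, because diagonals also favor large cells and the software's bias is poorly characterized.
3. Calculate genotype differences both ways, using plants as replicates. Prefer your outlines if results conflict or detection depends on shape, since statistics cannot restore missing cells.
4. Record a match only when your sample's confidence interval excludes a meaningful effect, because overlap alone proves little.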